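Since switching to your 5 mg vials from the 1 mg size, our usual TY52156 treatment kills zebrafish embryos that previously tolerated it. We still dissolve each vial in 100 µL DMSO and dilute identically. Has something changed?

The likeliest change is your stock concentration. Dissolving 5 mg in 100 µL gives 50 mg/mL, whereas 1 mg gave 10 mg/mL, so the same dilution now delivers five times the dose. That could readily explain the deaths, and the extra compound may also precipitate in embryo medium.

Any of these will restore your original dose:

- For a new 5 mg vial, use 500 µL of DMSO and dilute as usual. Check that the vial holds that volume, or dissolve and rinse the contents into a larger tube.
- For stock you've already made, add four volumes of DMSO to one volume of stock, such as 80 µL to 20 µL. Make sure it is completely dissolved first, with brief gentle warming and vortexing if needed, because crystals make the dose unpredictable.
- You can also use one fifth as much of the concentrated stock and make up the missing DMSO, although small volumes are harder to pipette accurately.

Before the next full experiment, split one healthy clutch between vehicle, the corrected dose and half that dose, with about 20 embryos each. Include any old stock you have left. Keep the stage, chorion status and exposure time as before, and match DMSO across groups, ideally at 0.1% or less. Check heartbeat, edema and survival after a few hours and the next day, and confirm that your usual phenotype returns.

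If vehicle controls also die, try fresh DMSO, fresh medium and another clutch. If only the corrected new stock is toxic, a lot difference becomes worth investigating. I can't see the supplier's batch records, so send their technical support both lot numbers and your comparison, and ask for certificates of analysis and a replacement.

Flag any experiments already run with the concentrated stock as having received five times the intended dose. Since the larger vial will last longer, freeze single-use aliquots at -20°C or below, and change the protocol to read "100 µL DMSO per mg."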